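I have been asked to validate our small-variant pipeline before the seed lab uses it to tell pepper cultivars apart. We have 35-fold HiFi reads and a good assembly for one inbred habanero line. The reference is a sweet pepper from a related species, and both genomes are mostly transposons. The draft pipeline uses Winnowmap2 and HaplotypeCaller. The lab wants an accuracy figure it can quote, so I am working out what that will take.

Above all, I need to trace where the reads behind our calls originate. Habanero sequence that the reference lacks has no correct destination, so its reads can settle on related transposons at mapping quality 60. A confident-region mask won't stop them, since it only controls where I score. Even in an inbred, this can cost more accuracy than polyploidy would.

I'll align the assembly to the reference and take truth variants from the one-to-one regions. Then I'll simulate 10-fold and 30-fold reads from the assembly and call variants twice, first with everything, then with only reads drawing over half their bases from those regions. If filtering restores precision and stops it falling with depth, mismapping is responsible. Some recall may be lost.

I'll also make minimap2 the default. Winnowmap2 equals it in humans, but I expect a lower F1 in a plant this far from its reference. That ranking has thin support, and truth built with minimap2 could flatter minimap2, so I'll report precision, recall and F1 for both.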